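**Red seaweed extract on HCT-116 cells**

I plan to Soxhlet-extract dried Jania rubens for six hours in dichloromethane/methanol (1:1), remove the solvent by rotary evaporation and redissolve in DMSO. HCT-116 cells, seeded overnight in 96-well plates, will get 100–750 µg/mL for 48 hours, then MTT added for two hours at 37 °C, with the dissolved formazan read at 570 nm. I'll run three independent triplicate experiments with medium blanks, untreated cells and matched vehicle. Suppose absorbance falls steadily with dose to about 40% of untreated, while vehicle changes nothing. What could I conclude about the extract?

If this result misled you, the likeliest place would be the step from formazan to cell number. Your blanks and vehicle wells contain no extract, so they cannot show what it does to the assay itself. This solvent will extract chlorophyll derivatives and some reducing compounds, which could absorb at 570 nm or reduce MTT directly. Both would add signal as the dose rises, however, so they would tend to hide inhibition and could not explain your fall. Cell-free wells with extract and MTT would show whether you are underestimating the effect.

The extract could also lower MTT reduction per cell without changing cell number. To explain the whole result, a normal number of cells would each have to make 60% less formazan after two days. Some metabolic contribution is plausible, but suppression that deep and sustained would usually slow these fast-growing cells too. A look at the wells before adding MTT will show whether they are sparser, and whether the upper doses have precipitated.

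The more consequential mistake would be to read 40% signal as 60% killed. HCT-116 cells double roughly every 20 hours, so untreated wells could expand about fivefold during treatment. Forty percent of that is still around twice the starting population, so slower growth alone could produce your curve.

You could conclude that the crude extract dose-dependently reduces HCT-116 viability as measured by MTT at 48 hours, most likely through fewer living cells, and that DMSO is not responsible. The half-maximal concentration would lie within your range, probably at several hundred µg/mL, which is weak activity for a crude extract. Claiming cell death would need a death marker or counts below the starting number, and claiming cancer selectivity would need a comparison with non-malignant cells.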